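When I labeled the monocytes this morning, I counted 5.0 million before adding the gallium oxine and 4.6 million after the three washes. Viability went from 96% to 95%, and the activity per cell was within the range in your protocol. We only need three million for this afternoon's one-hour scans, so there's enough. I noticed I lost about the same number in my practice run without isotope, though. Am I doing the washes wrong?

No, your washes sound fine. Getting 4.6 million back from 5.0 million is 92% recovery, or less than 3% lost per wash, which is very good for monocytes. A few always stick to the plastic or leave with the supernatant. The difference is also about the size of ordinary hemocytometer error, and 96% versus 95% viability is effectively unchanged.

Losing the same number without isotope is reassuring, because it suggests that your handling is consistent and the labeling isn't costing you extra cells. I wouldn't spin harder or drop a wash to recover them.

Go ahead with this afternoon's scans. Keep the cells in polypropylene, mix gently and check for clumps just before drawing up, and measure the syringe before and after injection, noting the times. Assuming this is gallium-68, the thing to watch is its 68-minute half-life, so check that three million cells will still carry enough activity at injection time. Your spare 1.6 million give you some margin if the protocol allows a larger cell dose.

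For future runs, starting with about 20% more cells than you need should comfortably cover these losses.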